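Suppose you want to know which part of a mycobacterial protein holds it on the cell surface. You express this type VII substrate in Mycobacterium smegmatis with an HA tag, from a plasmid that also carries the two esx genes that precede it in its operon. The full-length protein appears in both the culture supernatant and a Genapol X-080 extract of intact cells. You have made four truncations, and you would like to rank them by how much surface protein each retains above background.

Release into the medium and extraction by detergent can have different requirements. A secretion motif mutant, the customary background, may vanish from the supernatant yet remain fully extractable. Subtract that band and you could erase the very signal you meant to rank.

So set your baseline by deleting both esx genes from the plasmid, keeping the promoter and the substrate's ribosome-binding site, coding region, motif and tag. Blot whole cells, supernatant, extract and extracted pellet beside those of the parent. Probe a lysis marker, and also a native surface protein to show that extraction and general export work.

You want substrate clearly present in the cells, though it need not accumulate, and missing from both supernatant and extract. Only then should you rank your truncations. If the extract band survives, consider chromosomal esx copies, pair-independent export or nonspecific extraction, and test a mutant of the responsible secretion system.

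The evidence for this choice is thin, so let your own blots decide. Immunostain intact bacteria too, because an extractable protein is not necessarily exposed.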